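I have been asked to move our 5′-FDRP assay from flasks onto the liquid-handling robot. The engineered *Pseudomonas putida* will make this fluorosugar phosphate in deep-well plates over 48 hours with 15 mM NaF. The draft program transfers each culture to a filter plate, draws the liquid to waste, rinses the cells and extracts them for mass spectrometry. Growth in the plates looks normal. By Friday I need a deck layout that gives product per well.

I should put collection plates under the filter and analyze the filtrate and rinse as well as the extract. The filtrate probably holds most of the product, so the draft would leave me reading near blanks.

My instinct says that a phosphate stays inside, but charge only holds it behind an intact membrane. Two days in fluoride can damage membranes without spoiling the growth curve.

I need submicromolar standards in spent medium, plus spiked samples of each fraction, with cells spiked before extraction. Each amount is concentration times volume divided by recovery. Product per well is the sum of the three, and filtrate divided by that sum is the extracellular share. If the extract is too low to quantify, I will substitute the quantification limit and call the share a lower bound.

Could the vacuum itself release product? I will gently centrifuge a few duplicate wells to check. I will also compare propidium iodide staining per unit density at 24 hours with NaF, equimolar NaCl and no added salt. That can reveal damage, although it cannot rule out an exporter.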